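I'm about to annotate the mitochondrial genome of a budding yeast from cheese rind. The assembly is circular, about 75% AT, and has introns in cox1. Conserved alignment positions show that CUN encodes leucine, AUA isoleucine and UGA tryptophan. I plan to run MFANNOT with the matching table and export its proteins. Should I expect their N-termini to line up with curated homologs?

You are letting one code choice govern both start selection and translation, which causes trouble when the table that translates correctly also admits false starts. That happens in Saccharomyces. Given table 3, MFANNOT treats upstream AUA codons as initiators and lengthens the proteins, so those genomes need table 4 for coordinates and a separate translation with table 3.

Your DNA is also rich in AUA, but the artifact requires a setting that makes the program start there. The assignments you list are those of table 4, under which MFANNOT doesn't create these extensions. For your yeast, the table that suits gene finding also gives the right amino acids.

Expect N-termini that broadly agree with close homologs, allowing for real divergence. Run once with `-g 4` and use the exported proteins as planned.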